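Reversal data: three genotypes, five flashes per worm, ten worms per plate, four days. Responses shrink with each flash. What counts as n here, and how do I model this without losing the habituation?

Your n for genotype is the number of independent plates, since worms on a plate share their environment and flashes. Keep every flash as its own row and use a mixed model to account for that grouping.

1. Record day, plate, worm, genotype, flash number and reversal (0 or 1), giving plates and worms unique IDs.
2. In R's lme4, fit `glmer(reversed ~ genotype * flash + day + (1 + flash | plate) + (1 | worm), family = binomial, data = d)`. Code flash as 0 to 4, and day as a fixed factor, since four days is too few to estimate a variance well.
3. Test the genotype by flash interaction, which asks whether habituation rates differ. The genotype terms compare initial responses, and emmeans gives pairwise contrasts.
4. Plot response probability against flash, showing each plate. If it drops sharply and then flattens, use log flash number (1 to 5) or treat flash as a factor. If the fit is singular, remove the slope's correlation with the intercept first.

If you didn't track individuals, model counts of responders and nonresponders per plate per flash, dropping the worm term. For reversal distance or duration, use lmer on responders only.

Report plates, worms and days. With one plate per genotype per day, n is four, so extra plates will help more than extra worms.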